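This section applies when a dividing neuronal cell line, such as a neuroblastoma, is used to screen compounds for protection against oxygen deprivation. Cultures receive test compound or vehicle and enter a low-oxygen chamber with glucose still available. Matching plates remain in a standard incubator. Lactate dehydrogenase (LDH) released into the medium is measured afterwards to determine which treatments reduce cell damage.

1. Keep cells in full serum before and during exposure. Prepare fresh growth medium with 10% fetal calf serum and the usual supplements. Omitting serum avoids LDH background and drug binding, but can erase most of the injury. The likely explanation is that serum stimulates costly protein synthesis, whereas resting cells get by on glycolysis. Reduced serum may not be enough.

2. Gas the medium with 95% N₂/5% CO₂ for about 15 hours to remove dissolved oxygen.

3. Immediately before hypoxia, replace the old medium with this medium plus compound or vehicle, so that exposure starts promptly. Use 500 µL per well in 24-well plates.

4. Before screening, cross hypoxia and normoxia with serum present and absent, sampling at 24, 48 and 72 hours. Pick clear but incomplete injury. This check matters because the serum effect comes from one line and results differ elsewhere. Cutting serum increases hypoxic death in NG97ht glioma and NCI-H460 lung cancer cells. High glucose or crowded cultures might also delay damage.

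5. Correct for serum LDH with cell-free blanks of identical medium. Percent release is 100 × (sample − blank)/(maximum − blank). Lyse separate maximum wells with Triton for every condition, because growth will differ.

6. Run 5 µg/mL cycloheximide as the protection control, since blocking translation conserves ATP.

7. Measure ATP per unit protein at about 12 hours, when depletion may already be at its greatest. Caspase-3 can remain inactive, so it is an unreliable check.

8. If damage is slight, examine serum and growth state as well as chamber seals. If a compound protects, measure protein synthesis, because it may work by reducing energy demand.

Primary neurons can be injured in their normal supplemented serum-free medium and do not need serum added. The serum effect has not been established for combined oxygen and glucose deprivation.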